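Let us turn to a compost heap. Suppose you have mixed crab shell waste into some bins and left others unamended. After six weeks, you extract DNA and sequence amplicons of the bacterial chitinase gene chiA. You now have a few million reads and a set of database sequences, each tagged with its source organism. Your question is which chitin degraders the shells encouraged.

Write the gene's clade into every rank of each reference lineage before you classify anything. Build a protein tree, use published clades or define well-supported ones, and label each gene copy separately. Leave uncertain copies unassigned, and keep environmental clones that fit a clade, padding their missing ranks. A lineage now reads CladeA_Bacteria, CladeA_Phylum, and so on down to genus.

Why bother? Chitinase genes have been duplicated and traded between distant bacteria. With plain lineages, a read's best matches may belong to three phyla. The bootstrap votes divide, and all you learn is "Bacteria." With prefixes, those matches can agree on a clade, which you report alongside the deepest supported taxon.

Watch your clustering, too. Start with OptiClust at 97%, since greedy algorithms can bury distinct variants in big OTUs and mask the shell effect. Test the whole table over roughly ten rarefactions.

Finally, the gain in accuracy is not established. Try identical references with and without prefixes, choose your cutoff using held-out sequences, and inspect key OTUs on the tree.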